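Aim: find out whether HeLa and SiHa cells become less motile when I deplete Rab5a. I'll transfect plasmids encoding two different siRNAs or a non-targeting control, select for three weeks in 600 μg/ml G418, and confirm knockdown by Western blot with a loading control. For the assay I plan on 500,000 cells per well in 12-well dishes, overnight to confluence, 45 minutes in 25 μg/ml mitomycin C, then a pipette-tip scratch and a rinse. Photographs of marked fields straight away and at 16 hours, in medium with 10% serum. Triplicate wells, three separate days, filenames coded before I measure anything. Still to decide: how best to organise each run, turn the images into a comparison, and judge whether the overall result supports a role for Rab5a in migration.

The mitomycin C step matters because Rab5a depletion could slow division, which would delay closure in 10% serum without any change in motility. Here every group receives a pretreatment that should largely stop division, and 16 hours is less than one doubling for either line. Residual growth is unlikely to explain a clear difference, so the design can stand.

For each run, put the control and both knockdowns on the same plate, varying their positions between days. Scratch equally confluent monolayers with the same tip size, rinse identically and photograph about three marked fields per well. Collect lysate from parallel wells for the blot.

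Measure the cell-free area in the coded images using one fixed method. Calculate percentage closure as 100 × (initial area − final area) / initial area. If starting widths vary, use edge advance instead, which is half the decrease in mean gap width. Average fields within wells, then wells within days, giving n = 3 per condition.

Analyse HeLa and SiHa separately, using ANOVA with day as a block and Dunnett's comparisons against the control. Plot each day's values and report differences with confidence intervals.

Consistently slower closure with both siRNAs, alongside confirmed knockdown, supports a role for Rab5a in migration in that line. An effect with only one, despite similar depletion, suggests an off-target action. Agreement across HeLa and SiHa extends the conclusion to both.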